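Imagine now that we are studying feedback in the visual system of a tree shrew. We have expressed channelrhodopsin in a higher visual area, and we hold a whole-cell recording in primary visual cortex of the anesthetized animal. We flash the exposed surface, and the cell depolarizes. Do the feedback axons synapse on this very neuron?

Use bright pulses, around 20 mW, and put 1 mM tetrodotoxin alone on the surface. Once the cell cannot spike, relayed responses should be gone, while direct ones remain, presumably because light depolarizes the terminals enough. The slice recipe would add a needless convulsant, 4-aminopyridine, and its far lower tetrodotoxin dose might miss deep cells. Sort about fifteen neurons this way. If their pre-drug latencies separate, typically near 5 ms, that boundary classifies later cells under identical light without drugs. This rests on mouse work, so verify it on a known direct pathway first.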